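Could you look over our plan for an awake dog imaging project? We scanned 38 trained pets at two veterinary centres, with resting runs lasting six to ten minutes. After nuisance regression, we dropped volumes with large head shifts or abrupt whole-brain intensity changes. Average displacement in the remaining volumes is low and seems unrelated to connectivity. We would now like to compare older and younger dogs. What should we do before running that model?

First find out whether connectivity depends on how much of each dog's scan was discarded. A dog that lies still between bouts of fidgeting can have an excellent average once those bouts are gone, yet its connectivity may be noisier or biased. Your average also says nothing about volumes dropped for intensity jumps.

1. Tabulate three values per dog: mean displacement over retained volumes, number of volumes removed, and proportion retained. Your run lengths differ, so the last two are distinct tests.

2. Within each centre, correlate each value with every connection across dogs. Connections among 1,000 fixed random grey matter voxels will do. Pooling could confuse centre differences with quality effects.

3. Shuffle each value among that centre's dogs many times and repeat the correlations to obtain a null distribution. Calculate the area shared by the observed and null densities. Aim for over 95% on all three measures.

4. If any falls short, reconsider the denoising and inspect each dog. Its connectivity values should peak near zero with a slightly positive mean. Exclude corrupted images, unfixable normalisation failures and extreme outliers. Using your sample's quartiles and interquartile range, extreme means proportion retained below Q1 − 3 × IQR or motion above Q3 + 3 × IQR. Judge loss by proportion, since counts penalise longer runs.

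5. Repeat all three tests. If one still fails, consider dropping dogs one at a time, lowest retained proportion first, and stop when everything passes. If this takes many dogs, change the denoising instead.

6. Fix these decisions before looking at age, and report every overlap before and after exclusions.

The 95% target is a convention with limited support from human scans, so check how stable your verdict is when you resample the dogs. Passing suggests little widespread linear dependence on these measures, although individual connections may still be affected.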